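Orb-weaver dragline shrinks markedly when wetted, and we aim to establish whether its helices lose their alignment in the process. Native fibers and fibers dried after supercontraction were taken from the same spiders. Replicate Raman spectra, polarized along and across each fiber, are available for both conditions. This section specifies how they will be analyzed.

Loss of alignment will be judged across all helical bands. Axial α- and 3₁-helices contribute with opposite signs at 1658 cm⁻¹, so vanishing anisotropy there could reflect a balance between two aligned populations.

Paired spectra will retain their relative scale and undergo one fit spanning 1150–1750 cm⁻¹, with only peak heights differing between polarizations. We will tabulate P = (I∥ − I⊥)/(I∥ + I⊥) for 1658, 1266, 1241 and 1416 cm⁻¹, with uncertainty from replicates and about 15 perturbed refits. Unpolarized coil and consistent β-sheet magnitudes will serve as controls.

A condition will be described as consistent with random only when all four values are close to zero and precisely determined. Where amide I is isotropic but 1266 and 1416 cm⁻¹ remain polarized, we will infer retained orientation, probably involving both helix types. A signal confined to 1241 cm⁻¹ will be inconclusive, because sheets also scatter there.

How widely such cancellation occurs is unknown, so we will check inferred orientation by polarized infrared near 1265 cm⁻¹. We will not derive helix proportions from P.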